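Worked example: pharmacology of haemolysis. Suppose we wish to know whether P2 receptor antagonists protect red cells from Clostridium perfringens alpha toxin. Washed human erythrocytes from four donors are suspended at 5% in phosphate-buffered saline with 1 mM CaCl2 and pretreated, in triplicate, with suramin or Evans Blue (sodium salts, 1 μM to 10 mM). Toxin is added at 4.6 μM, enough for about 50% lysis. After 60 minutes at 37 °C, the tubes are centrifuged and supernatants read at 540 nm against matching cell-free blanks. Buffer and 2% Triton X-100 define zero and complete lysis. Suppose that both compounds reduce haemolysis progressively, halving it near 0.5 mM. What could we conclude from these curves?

Suramin carries six sodium ions and Evans Blue four, so each adds several osmotic particles per molecule. Could that alone protect the cells? At 0.5 mM they contribute at most 3.5 and 2.5 mOsm/kg to a medium of roughly 290. A rise of about 1% is far too small to halve lysis. The addition reaches roughly 50 to 70 mOsm/kg at 10 mM, but protection is already well developed at a twentieth of that dose.

We could therefore conclude that both compounds inhibit toxin-induced haemolysis in a concentration-dependent way, with similar half-maximal concentrations near 0.5 mM. This is consistent with P2 receptors amplifying lysis, although inhibition curves alone do not identify the target.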